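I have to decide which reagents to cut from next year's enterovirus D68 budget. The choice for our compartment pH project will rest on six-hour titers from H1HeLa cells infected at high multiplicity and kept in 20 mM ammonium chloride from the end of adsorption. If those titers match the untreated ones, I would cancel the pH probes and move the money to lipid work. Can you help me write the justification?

Before cancelling anything, test the same dose first added at three hours, during exponential growth. In this system, that addition sharply lowers titer and reduces viral RNA, although treatment from the end of adsorption leaves final yield normal. Your justification would therefore rest on a result that holds for only one schedule.

Run both schedules in parallel, leave the drug on, harvest together at six hours, and compare each with drug-free wells given matching medium changes. A drop identifies a drug-sensitive window without proving a need for low pH. Keep the probes in the budget while you run this comparison.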